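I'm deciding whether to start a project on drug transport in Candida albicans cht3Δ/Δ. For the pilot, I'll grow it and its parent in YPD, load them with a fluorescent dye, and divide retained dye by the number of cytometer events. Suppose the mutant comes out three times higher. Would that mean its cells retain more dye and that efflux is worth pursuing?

Compare cells per particle microscopically in both strains before pursuing efflux. This mutant clusters in YPD broth, so events undercount cells, which alone could produce your difference. If it clusters, try Winge agar, where no separation defect is evident. Grow both at 30°C for 24 hours, restreak for 14 hours, then collect, wash and resuspend in PBS. Rescore, using broth-grown mutant as the clustering control. If clusters remain, multiply event counts by each strain's mean cells per particle. Pursue transport only if the difference survives on a true per-cell basis.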